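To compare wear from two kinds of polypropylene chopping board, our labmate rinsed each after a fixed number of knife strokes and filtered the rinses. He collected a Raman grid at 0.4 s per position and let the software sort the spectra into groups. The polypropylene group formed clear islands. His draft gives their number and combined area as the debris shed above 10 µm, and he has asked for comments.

My main concern is the area, which might be only about a third of what is there. Signal fades towards a chip's boundary, so quick grids shrink islands and lose some altogether. One chip can also become several islands, making the count erratic, though probably low. The evidence is limited and labs disagree, so test this first. Lay the grid over a photograph, rejoin split chips and take longer spectra from visible debris left unassigned.

For the revision, clamp each filter flat and photograph it in darkfield. Outline the chips with a local brightness threshold, running large and small ones separately. Adjust it until count, area and summed Feret diameters (caliper widths) best agree with several images marked by hand, and inspect missed and spurious outlines separately. If chips touch, filter less rinse.

Next, record roughly 20 s from the middle of each chip, staying on solid material in curled shavings. Report the number and photographed area of those that match polypropylene. Label any grid totals you retain as probable underestimates, without multiplying them up.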